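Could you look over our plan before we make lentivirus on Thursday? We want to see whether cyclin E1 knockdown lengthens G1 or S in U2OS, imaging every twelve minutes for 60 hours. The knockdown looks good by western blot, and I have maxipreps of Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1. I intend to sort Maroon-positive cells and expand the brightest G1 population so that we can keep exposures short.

Delete H1-Maroon1 first, even if Thursday slips. Stably expressed, it can hinder U2OS proliferation and confound your knockdown, and your other reporters are enough to time interphase. Verify the EcoRI sites, digest, religate the gel-purified backbone and sequence across the join. Select with a separate antibiotic marker on each vector.

Also drop the brightest-G1 gate. Cells highest in both Cdt1 and SLBP are commonly quiescent or senescent, so expand the moderate ones on the cycling trajectory. The histone concern rests on sparse evidence, so confirm for yourself that the resulting line keeps pace with parental U2OS.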